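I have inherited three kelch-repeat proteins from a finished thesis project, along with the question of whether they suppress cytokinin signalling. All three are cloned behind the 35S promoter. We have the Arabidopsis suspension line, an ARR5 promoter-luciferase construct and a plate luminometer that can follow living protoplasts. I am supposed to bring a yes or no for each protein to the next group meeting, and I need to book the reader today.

Before I can see suppression, I need a sizeable response. Resting the cells until morning would be convenient, but basal luciferase would climb and hide most of the induction. I will transfect at 09:00 and book the reader from 15:00 to 02:00.

Even fresh cells induce this reporter only weakly, apparently for want of B-type regulators, so a real inhibitor could disappear into the scatter. Each 200,000 protoplasts will therefore get 1 µg ARR2 alongside 3 µg reporter and 2 µg candidate. I want five replicates with total DNA matched, plus reporter alone, ARR2 without candidate, candidates without ARR2, and ARR2 with either normal or non-phosphorylatable ARR22.

At 15:00 I split the samples, add luciferin to 200 µM and read every five minutes at 25 °C. At 16:00 one half gets 1 µM trans-zeatin and the other gets mock.

My response, S, is the post-treatment area under the zeatin curve minus the mock area. I will report 1 − S(ARR2 plus candidate)/S(ARR2). Before saying no, I must confirm expression and titrate ARR22, since excess ARR2 might conceal weak inhibition.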